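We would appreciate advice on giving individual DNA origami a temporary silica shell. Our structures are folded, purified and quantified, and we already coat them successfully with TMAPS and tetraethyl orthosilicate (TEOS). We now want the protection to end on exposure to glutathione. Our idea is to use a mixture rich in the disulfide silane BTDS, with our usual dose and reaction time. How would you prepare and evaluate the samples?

Use BTDS with no TEOS at all. A mixture can resist glutathione even when BTDS is in fivefold molar excess. The likely explanation is that TEOS encloses the DNA in uncleavable silica before much of the bulkier silane joins in. Once TEOS is gone, your usual dose and time will be too small: TEOS protects at a 15-fold excess in six hours, whereas BTDS needs far more material and several days.

1. Adjust the origami to 50 nM. Find the moles of each silane as origami concentration × volume × nucleobases per origami × molar excess.
2. Prime with TMAPS at a sixfold excess.
3. Add undiluted BTDS at a 125-fold excess and rotate for four days.
4. Set aside bare origami and prepare a TEOS-coated batch as controls.
5. Divide the samples, incubate for three hours with or without fresh 10 mM glutathione, and wash.
6. Transfer everything to magnesium-free Tris-acetate-EDTA for at least three hours. This reveals lost protection, since origami can stay folded without a shell while magnesium remains.
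7. Run gels or examine the samples by electron microscopy. Success means that only the bare and the reduced BTDS samples fall apart.

If the unreduced BTDS sample also fails, raise the dose and extend the reaction until it survives. Resist adding TEOS to strengthen it. Leftover silica after reduction does not itself indicate failure, because protection can disappear while much of the material remains.

The evidence against mixtures is thin, the kinetic explanation has not been measured, and experience elsewhere is mixed. Smaller TEOS fractions or longer reduction might behave differently. If you still want a blend, take it through steps 5 to 7 beside the BTDS coating before describing it as even partly degradable.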